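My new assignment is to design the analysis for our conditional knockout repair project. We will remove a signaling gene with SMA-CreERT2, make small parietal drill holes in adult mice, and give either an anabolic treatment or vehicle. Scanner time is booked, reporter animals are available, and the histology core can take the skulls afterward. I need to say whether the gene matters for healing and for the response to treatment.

I should start with where the bone comes from. Roughly a tenth grows on the outer surface, three tenths at the leading edge and six tenths against the dura. Our driver hardly touches that last source. Even if deletion halves the other two, I lose only a fifth of the new bone, and a scan full of old cortex will show less still. I therefore need three separate measurements.

First I'll injure reporter mice and give them precisely the tamoxifen course planned for the knockouts. Whichever sites label will supply my primary outcomes, written down in advance. I expect those to be outer and edge new bone area, leaving dural area as a comparison within each skull.

Five weeks should suit the harvest, as the holes ought to remain mostly open. I'll ask the core to leave both surfaces intact, decalcify, section sagittally through the middle and stain with H&E. Staying inside the hole would throw away surface growth, so I'll include a fixed 0.5 mm flank and lengthen it if pilot slides call for more.

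On each slide I'll find the old bone by the cement line, stain and collagen direction. Then I'll outline what has grown above it, past its cut end and underneath it. Each mouse gets three averages.

I'll compare genotypes at each site and use the genotype-by-treatment interaction, including the vehicle animals, for the drug question. Summed new bone and repeated scans become supporting outcomes. A Col1a1(2.3)-CreERT2 cross would give me a broadly targeted positive control.

Finally, losses should fall where the reporter lights up. Normal dural bone won't tell me whether dural cells need the gene. My assumed proportions rest on limited evidence, so I'll check them in our controls, especially if age, hole size or dural injury differs. Larger groups or scans divided by compartment might also reveal an effect.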